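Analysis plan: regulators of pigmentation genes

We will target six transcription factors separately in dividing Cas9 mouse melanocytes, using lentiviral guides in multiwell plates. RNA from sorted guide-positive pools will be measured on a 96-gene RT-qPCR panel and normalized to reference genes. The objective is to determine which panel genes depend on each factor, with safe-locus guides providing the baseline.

The primary endpoint will be expression on day 4 after infection, or day 2 for essential factors, relative to controls harvested simultaneously. A late endpoint alone could miss targets: in mouse Hoxb8-FL pools, the Gata3 signature present on days 3–5 can be gone from day 7.

Because laboratories report differing results and the relevance to melanocytes is unsettled, we will resample the same wells on day 8 and compare log2 fold changes. Targets will be assigned from the early harvest, with day 8 accepted only for factors whose effects remain as large.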